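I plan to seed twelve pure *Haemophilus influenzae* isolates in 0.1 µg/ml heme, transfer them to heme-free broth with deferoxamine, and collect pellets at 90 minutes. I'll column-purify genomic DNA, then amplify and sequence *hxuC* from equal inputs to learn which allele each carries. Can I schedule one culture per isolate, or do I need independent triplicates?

Chelator carryover into the PCR is the obvious worry, but your columns will wash it away.

More interesting is the meagre feeding before starvation, since cells take their nutritional past into whatever follows. In sensitive strains, RNA can be too erratic for Q-PCR even at peak counts, probably through depleted heme stores. For expression work, a small later fall would put earlier samples in question and call for seeding at about 2 µg/ml.

That may well happen in some of your flasks, but it can only mislead a measurement that depends on the cells' condition. You are reading an inherited DNA sequence, which is the same whatever the transcripts are doing. Keep your seed medium, schedule one culture per isolate, and sequence both strands as usual.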